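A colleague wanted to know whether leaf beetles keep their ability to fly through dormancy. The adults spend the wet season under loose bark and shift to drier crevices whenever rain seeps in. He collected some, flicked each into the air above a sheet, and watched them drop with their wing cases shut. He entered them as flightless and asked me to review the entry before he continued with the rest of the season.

The entry should read "no flight when tossed." Dormant beetles can be fully capable of flight and still make no response to being thrown, so this test can suggest a complete loss that never happened. Offering food or a lamp may do no better. These beetles still move away from seepage, however, so he should use wetness to make them leave and arrange for flight to be the way out.

1. Put an earthen tile in a plastic tray and pour in water until the tile is half covered. Its exposed surface must be wet, with water all around and no contact with the walls. This matters most, since a dry patch lets beetles settle and a bridge lets them walk away.
2. Run a pilot with dormant beetles, tossing one group and placing another on the tile. Flight in either demonstrates ability. Time the departures and choose a cutoff well beyond the slowest.
3. Place about 20 randomly collected beetles on the tile and leave them until the cutoff. Test them singly if independent observations are needed, because one takeoff may prompt others.
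4. Record those that leave by air as able to fly and those that stay as showing no flight. Tally water entries separately.
5. Repeat every month until after arousal, with the same cutoff, water level and time of day. Report the number flying out of the number tested.
6. If nothing flies, check the arrangement with active adults when available and try a different escape stimulus. He may also need another stimulus if they readily cross water.

The pilot matters because support for the method is qualitative and limited to one tropical darkling beetle. It shows takeoff, says nothing about endurance, and misses an unknown share of capable fliers. Some diapausing beetles do lose their flight muscles, but he would need dissection to claim that here.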